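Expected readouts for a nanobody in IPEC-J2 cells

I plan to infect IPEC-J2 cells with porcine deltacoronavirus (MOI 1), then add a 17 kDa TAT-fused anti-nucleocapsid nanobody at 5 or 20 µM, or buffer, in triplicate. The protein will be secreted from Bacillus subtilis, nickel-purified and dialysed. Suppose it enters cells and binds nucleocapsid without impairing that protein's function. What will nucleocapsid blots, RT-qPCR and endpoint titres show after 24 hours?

Binding reduces replication only if it interferes with something the virus needs. Here nucleocapsid remains functional, so RNA synthesis, packaging and release should continue normally. The bound nanobody will not mask it on a blot either, because denaturation separates the two.

Could the fusion lower yield by killing cells? The top dose is roughly 0.34 mg/mL, which is substantial, but TAT is only weakly membrane-disruptive, and its protein fusions are generally tolerated at these concentrations. Production in Bacillus avoids the lipopolysaccharide associated with E. coli, and dialysis removes imidazole. Appreciable cell loss would require an unusually toxic cargo or preparation, and nothing here suggests one.

At 24 hours, expect similar nucleocapsid bands relative to the loading control, similar viral RNA levels and similar endpoint titres with buffer, 5 µM and 20 µM nanobody. Triplicates may scatter by roughly half a cycle in qPCR and a few tenths of a log in titre, but there should be no consistent trend with dose.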